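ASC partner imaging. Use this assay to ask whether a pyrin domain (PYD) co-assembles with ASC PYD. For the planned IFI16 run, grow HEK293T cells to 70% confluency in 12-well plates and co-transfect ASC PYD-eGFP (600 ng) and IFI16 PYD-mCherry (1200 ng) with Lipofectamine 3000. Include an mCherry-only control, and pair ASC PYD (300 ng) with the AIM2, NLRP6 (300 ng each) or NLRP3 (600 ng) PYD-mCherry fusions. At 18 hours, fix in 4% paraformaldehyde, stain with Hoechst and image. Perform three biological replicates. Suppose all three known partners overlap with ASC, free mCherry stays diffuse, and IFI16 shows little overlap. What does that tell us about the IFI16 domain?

Your readout responds to mCherry becoming concentrated on ASC PYD filaments, within the resolution of the microscope. A domain with no affinity for ASC would stay diffuse or form its own separate structures, with occasional chance crossings. Bleed-through or nonspecific trapping could mimic recruitment, but diffuse free mCherry argues against both, and the three known partners show that tagged ASC can recruit in this system.

A real interaction could be hidden if the IFI16 fusion were scarce or swamped by ASC. The IFI16 wells get twice as much ASC plasmid as the positive controls, but their 2:1 partner-to-ASC ratio matches NLRP3 and exceeds the other two. Plasmid mass doesn't guarantee protein, but expression would have to be very poor to hide recruitment, because concentrating a dim signal on filaments makes it easier to see. Scoring cells that have both clear red fluorescence and green filaments largely deals with this.

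The other possibility is that the proteins never meet, since full-length IFI16 is mainly nuclear. Its main localization signals lie in the linker beyond the PYD, however, and a PYD-mCherry fusion of roughly 40 kDa should have access to the cytoplasm. Sequestration would have to be nearly complete to explain the result, and you would see it against the Hoechst stain. It is unlikely unless your construct includes that linker.

The result therefore indicates that the isolated IFI16 PYD does not appreciably co-assemble with ASC PYD under conditions in which the AIM2, NLRP3 and NLRP6 domains do. If it forms its own filaments alongside those of ASC, the case is stronger still, because it is then capable of assembly but selective about its partners. This argues against IFI16 being a direct, AIM2-like nucleator of ASC, while leaving open weak binding or an indirect role for the full-length protein in inflammasome signalling.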